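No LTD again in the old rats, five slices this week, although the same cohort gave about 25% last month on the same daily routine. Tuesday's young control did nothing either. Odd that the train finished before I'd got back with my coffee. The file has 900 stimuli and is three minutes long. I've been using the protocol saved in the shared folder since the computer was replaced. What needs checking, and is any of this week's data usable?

Your train ran at 5 Hz, assuming the pulses were evenly spaced. At 1 Hz, 900 stimuli take 15 minutes, so the shared protocol is almost certainly the problem. Stimulation at 5 Hz often gives little lasting change, which would explain both the old rats and the young control.

Open the protocol and look for a 200 ms interval where there should be 1,000 ms, checking both the pulse interval and the sweep start-to-start time. Confirm the spacing from the artifacts in a raw file, then compare with one from last month. Since the computer changed, also compare pulse width, stimulus amplitude, baseline test interval, gain, filtering and sampling rate. If the protocol says 1 Hz but runs faster, look at the stimulator's own train settings and the triggering.

Before using another animal, run the corrected protocol into a dummy load or a bath without a slice and time it. Save it as a dated, read-only copy, and tell anyone else who uses the folder. Check the train duration in every file since the replacement, because the error may go back beyond this week.

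This week's recordings can't count as 1 Hz LTD experiments or be pooled with last month's. Exclude all the affected ones on the grounds of the protocol error, whatever their outcome, and record why. The baselines, input-output curves and paired-pulse ratios collected before the train are still usable if the other settings check out. Keep the post-train data labelled as 5 Hz, although five slices and one young control won't support an age comparison. Don't re-induce in a slice that has had the train, since prior stimulation can alter later plasticity.

I'd then run one preparation under last month's conditions, using a juvenile if you want to spare the old rats, since young adults may show little LTD anyway. Only if a verified 15-minute train fails would I move on to ACSF calcium and magnesium, and bath temperature.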